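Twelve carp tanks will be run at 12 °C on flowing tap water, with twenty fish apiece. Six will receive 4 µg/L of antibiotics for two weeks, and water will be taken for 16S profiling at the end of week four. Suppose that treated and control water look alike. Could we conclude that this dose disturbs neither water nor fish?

The verdict rests on one observation made long after the trigger, and differences can erode during such a wait. Silenced yeast DNA, for example, strongly resists an induced polymerase at first, but leaks with time, possibly through brief openings, so late readings understate its protection.

Here a fortnight of water exchange has probably had time to remove the evidence, and an active dose could be declared harmless. Neither conclusion follows.

Limited data indicate that water can lose its shift within a week of washout while skin stays altered, and that low doses can take two weeks to show. Add a baseline and a collection on the last exposure day, and judge each date against its own controls. Label the week-four water "no detectable disturbance", note its exposure separately, and swab the fish before saying anything about them.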